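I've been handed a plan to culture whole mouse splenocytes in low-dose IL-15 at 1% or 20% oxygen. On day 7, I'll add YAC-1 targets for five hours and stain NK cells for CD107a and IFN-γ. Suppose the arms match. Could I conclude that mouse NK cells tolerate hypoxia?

That leaves a week unobserved, and anything that comes and goes between observations is invisible. PP7 coat protein visits its RNA hairpin for only seconds in cells, for unknown reasons, so slow imaging misses most binding. Only the sampling logic carries over, but my missed visit could be an early deficit, which I would misreport as tolerance.

Human PBMCs give me grounds for suspicion. Both markers are suppressed on day 3, yet by day 7 degranulation is level and IFN-γ is higher in hypoxia, apparently because normoxic cells divide and lose output. Killing stays impaired.

So I could claim only matching markers on that day. Mouse timing needs its own pilot: I'll keep splenocytes whole, add division dye at seeding, challenge on days 1, 3 and 7, and measure YAC-1 death as well.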